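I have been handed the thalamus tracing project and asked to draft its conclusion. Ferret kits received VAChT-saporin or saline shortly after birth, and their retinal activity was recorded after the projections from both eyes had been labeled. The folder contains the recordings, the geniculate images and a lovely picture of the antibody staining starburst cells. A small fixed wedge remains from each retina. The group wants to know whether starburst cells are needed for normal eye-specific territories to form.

Ordinarily I would cite the antibody picture, count starburst cells, nearby amacrines and ganglion cells, and move on to the thalamus. But that picture only tells me what binds in fixed tissue. In a growing eye, uptake and vulnerability decide what dies. Horizontal cells could be as depleted as the starburst cells while most ganglion cells remain and the photoreceptors look fine. My conclusion would then name one cell type for a lesion of at least two.

So the wedges come first. I will check that they were fixed at the recording age, match their eccentricities and section them vertically to see the full depth. I can probably afford three stains. ChAT gets one and Brn3a gets another. The one I must not skip is calretinin, which in ferret shows both A- and B-type horizontal cells along with some ganglion cells. A DAPI counterstain will give me thickness.

I cannot just total the calretinin cells, as the ganglion cells would dilute any horizontal cell loss. I will sort by morphology and depth, scoring horizontal cells at the outer border of the inner nuclear layer.

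For each class, I need cells per millimeter, one value per kit, and then 1 − (treated density / saline density). How does each loss compare with the starburst loss? With so few kits, a drop of a quarter could miss significance, so I will not call anything spared on that basis. If horizontal cells seem scarce, I will save sections for calbindin, which labels the A type, in case calretinin expression has merely fallen.

I do not know that our regimen does this. The evidence is narrow and the mechanism unknown. If I find substantial collateral loss, or cannot count horizontal cells, my draft will describe how the treatment affects eye-specific territories. That still tells us about development under disrupted retinal input, but the starburst requirement will have to await a separate, more selective manipulation.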